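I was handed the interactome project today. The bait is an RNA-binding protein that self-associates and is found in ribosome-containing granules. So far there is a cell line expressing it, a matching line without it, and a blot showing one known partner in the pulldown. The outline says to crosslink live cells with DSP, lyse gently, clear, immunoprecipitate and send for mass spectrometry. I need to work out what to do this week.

The clearing step is what gives me pause. If I crosslink something that is already part of a huge assembly, I may build a network that sediments, and then I'll throw my bait away. The usual 0.5–2 mM DSP can put most of an FMRP fragment in the pellet, while about 1–10 µM leaves it soluble. I don't know that this carries over to my protein, but the biology is similar enough that I'll start near 10 µM.

Trying a half, a quarter and an eighth of 1 mM would leave me at 125 µM. Every lane might look equally bad, and I'd blame the antibody. I need 0, 0.5, 1, 5, 10, 25, 50 and 100 µM, all at one cell density and volume.

I'll weigh out DSP that morning, make it 10 mM in dry DMSO (4.04 mg/mL), and dilute to 100× stocks. Washed cells get 30 minutes in PBS with DSP at room temperature, then a 15-minute quench with 20 mM Tris, pH 7.5. My lysis buffer will be 25 mM Tris at pH 7.4, 150 mM NaCl, 1 mM EDTA, 1% NP-40 and 5% glycerol.

I must save the pellets. I'll blot them beside the supernatants, reduced and matched by cell equivalents, and plot the pellet-to-soluble ratio for bait and partner. I want the top dose before either ratio clearly overtakes the uncrosslinked one. If even 0.5 µM shifts it, I'll go down again.

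Could the bait be soluble just because nothing reacted? It could, so I'll look for heavier species on a non-reducing gel and compare partner recovery against a plain pulldown. I can't assume DSP helps.

Only then will I scale up, preserving reagent per cell, and confirm bait enrichment. I'll score at least three replicates against the bait-free line crosslinked the same way, and treat hits as possibly indirect or RNA-bridged. A new construct, expression level or buffer means another titration.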